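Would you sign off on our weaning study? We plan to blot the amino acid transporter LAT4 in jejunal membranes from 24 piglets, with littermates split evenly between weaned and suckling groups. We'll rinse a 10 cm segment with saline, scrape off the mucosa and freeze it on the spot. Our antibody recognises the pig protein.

Litter effects would be most reviewers' first concern, but your allocation balances them.

My attention goes to a harvest that leaves live chemistry in the tube. Until that chemistry is stopped, the thing you want keeps being lost, sometimes despite chilling. Neutrophils in refrigerated cattle blood, for example, start dying within hours, so a late assay makes healthy animals look impaired.

In your samples, scraping would probably spread digestive proteases through ruptured epithelium. Intact LAT4 would read low, and if weaning alters those enzymes, unequal breakdown could pass for regulation.

Mouse LAT4 can be too degraded to blot after scraping. Washing the intestine and releasing villi is slower, yet gives usable protein, with phosphorylation changes still detectable. I can only suspect the same in pigs, so first try both methods on neighbouring segments. For villi, wipe away mucus, wash small pieces three times in calcium- and magnesium-free PBS, and rotate for 30 minutes with 2 mM EDTA, at 0–4°C with inhibitors. Invert in fresh PBS, adjusting the force until villi detach, and pellet before lysis. Adopt this method if it gives stronger full-length bands with fewer fragments.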